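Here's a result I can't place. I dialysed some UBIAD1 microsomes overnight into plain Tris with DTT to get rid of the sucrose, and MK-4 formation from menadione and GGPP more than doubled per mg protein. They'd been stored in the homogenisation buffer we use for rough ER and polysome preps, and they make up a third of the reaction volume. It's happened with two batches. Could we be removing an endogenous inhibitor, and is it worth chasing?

You're more likely removing something you added, and I'd suspect magnesium. Rough ER and polysome buffers typically contain 5 to 10 mM, so your reactions would inherit about 2 to 3 mM. UBIAD1 belongs to a metal-dependent family, but in microsomes added magnesium can suppress MK-4 formation from GGPP, even though it helps with the shorter donors GPP and FPP. Two batches stored in the same buffer would both show this. Not every preparation is inhibited, so check that it accounts for a twofold change in yours.

Next come the other ingredients, especially heparin if you use it, then KCl and sucrose. Also check the denominator, because protein loss or buffer interference in the protein assay can shift activity per mg. Compare total activity, corrected for volume, and remeasure protein by Bradford with matched blanks, since DTT interferes with BCA.

The quickest test is an add-back. Assay dialysed microsomes alone, with fresh homogenisation buffer at a third of the reaction volume, with that buffer lacking magnesium, and with the equivalent magnesium alone. Include an undialysed aliquot held cold overnight with the same DTT, since better reduction of the enzyme or menadione could also raise the rate. Match final DTT and pH throughout.

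If fresh buffer brings the rate back down, you have no need to invoke an endogenous inhibitor. If magnesium alone does it, titrate from 0 to 3 mM, and otherwise omit the remaining ingredients one at a time. For future preps, pellet at 100,000 g for an hour and resuspend without the culprit, keeping the sucrose for freezing if it proves harmless. Earlier comparisons using different microsome volumes deserve another look, as their carryover differed too.

I'd only chase an inhibitor if buffer, DTT and normalisation all fail to explain the gain. In that case, add a 3 kDa filtrate of undialysed microsomes to dialysed ones, alongside similarly filtered fresh buffer. Inhibition unique to the microsomal filtrate, and increasing with dose, would be worth pursuing.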